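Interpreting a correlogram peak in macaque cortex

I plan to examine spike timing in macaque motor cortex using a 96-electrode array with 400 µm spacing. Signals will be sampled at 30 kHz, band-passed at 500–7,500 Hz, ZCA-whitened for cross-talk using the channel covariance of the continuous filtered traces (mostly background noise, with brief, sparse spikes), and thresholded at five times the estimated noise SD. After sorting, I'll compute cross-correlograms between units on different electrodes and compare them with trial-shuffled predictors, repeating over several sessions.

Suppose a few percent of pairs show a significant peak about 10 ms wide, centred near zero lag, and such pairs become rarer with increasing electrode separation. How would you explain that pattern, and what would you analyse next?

The most likely explanation is shared synaptic input or local network activity, with nearby neurons sharing more of it. A direct excitatory connection would usually give a narrower peak offset by a few milliseconds, while electrical cross-talk would give a sub-millisecond peak at zero. The shuffled predictor accounts for rate changes consistently locked to the task.

Could whitening have distorted the result by remixing channels? Its weights would need to be driven by the coincident spikes to cancel them selectively, but here the covariance is dominated by background noise. The transform is also instantaneous, so it cannot spread events over 10 ms. At 400 µm, a neuron appears mainly on one electrode, and most spike pairs contributing to such a broad peak do not even overlap in time. Small amplitude changes might alter the detection of a few marginal spikes, but would neither create nor erase this pattern. It can be read as real, local correlated firing.

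Next, quantify each peak as excess coincidences per spike, and plot both strength and the fraction of significant pairs against separation. Use jitter surrogates with windows of roughly 20–50 ms to measure the fast component apart from slower trial-to-trial covariation. Look for side lobes and spike–field locking in the beta band to see whether the shared drive is rhythmic. Finally, test whether synchronous pairs have similar movement tuning, and whether their synchrony changes between holding, preparation and movement.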